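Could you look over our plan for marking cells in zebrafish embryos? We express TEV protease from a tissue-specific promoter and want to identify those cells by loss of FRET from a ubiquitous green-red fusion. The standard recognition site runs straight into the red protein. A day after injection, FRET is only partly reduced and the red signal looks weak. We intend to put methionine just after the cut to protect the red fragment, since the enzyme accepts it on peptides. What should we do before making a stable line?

Keep the glycine after the cut, and insert a charged spacer of about ten residues between the site and the red protein. A linker containing a FLAG epitope is a sensible choice. Your partial FRET loss suggests that plenty of reporter is intact, probably because the red domain obstructs the enzyme. When cutting is already slow, methionine can all but stop it, whatever happens on peptides.

1. Measure FRET efficiency E cell by cell, using green-only and red-only embryos to correct for bleed-through and direct acceptor excitation. Calculate R = E(with protease)/E(without protease). Roughly 1 − R of the reporter has been cut. Count a large residual as intact substrate, even after a full day.

2. Inject a range of protease plasmid doses with the reporter held constant. If R keeps dropping and differs widely among cells, cleavage has not plateaued. Under first-order kinetics, a variant with relative rate f leaves R^f. If methionine slows cutting about tenfold, a reporter that was half intact becomes more than nine tenths intact, and your marked cells will resemble their neighbors.

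3. Compare the spacer version with your present fusion at the same subsaturating dose, since excess protease can conceal differences. The spacer may bring cleavage close to completion with severalfold less plasmid.

4. Follow the donor-to-acceptor ratio, calibrated so that intact reporter gives one. A rise suggests that the freed red fragment is being degraded, which you can probe with a proteasome inhibitor. The spacer may cure this loss as well.

5. Make the line once a modest dose gives R near zero, little scatter, and a ratio near one.

These expectations come from a few related constructs in HeLa cells, so verify them in embryos. It is unclear whether spacer charge or length matters more, methionine with a spacer is untested, and the proteasome's role is tentative.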